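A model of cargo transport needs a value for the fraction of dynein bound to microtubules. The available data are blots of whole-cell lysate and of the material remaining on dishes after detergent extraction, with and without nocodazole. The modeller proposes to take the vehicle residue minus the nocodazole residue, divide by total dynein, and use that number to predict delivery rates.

Begin with what produces a band. Per cell, the residue is R = M + N, where M is protein retained on microtubules and N is protein retained on nuclei and other insoluble structures. Writing v for vehicle and d for drug gives

Rv − Rd = (Mv − Md) − (Nd − Nv).

This equals Mv if Md is near zero and N stays constant. Tubulin staining tests the first condition but says nothing about the second.

For dynein, the second can fail badly. Nocodazole recruits it to the detergent-resistant nuclear envelope, and that gain can exceed the microtubule loss, making the proposed fraction negative. Substituting dynactin, BICD2 or LIS1 will not help, since they rise too, probably by the same route.

One difference cannot determine two unknown changes. Therefore, confirm tubulin and EML4 depletion, label the difference as net redistribution, and assess N by imaging both conditions before and after extraction. No general correction is established, and recruitment may vary with cell type and cycle stage. Obtain the model parameter independently in intact cells, because extraction also loses weakly bound motors.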